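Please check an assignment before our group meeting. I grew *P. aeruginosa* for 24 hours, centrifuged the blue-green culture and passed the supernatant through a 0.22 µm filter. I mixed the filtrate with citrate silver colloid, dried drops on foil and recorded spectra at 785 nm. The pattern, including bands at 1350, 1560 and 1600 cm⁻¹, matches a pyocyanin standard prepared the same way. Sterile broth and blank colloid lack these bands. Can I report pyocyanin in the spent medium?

Yes, you can. Extra care is needed when bacteria themselves are dried with silver, because they appear to release their contents and can show a pigment signal unrelated to the colour of the broth. Your sample went through a 0.22 µm filter before meeting the colloid, so the drops contained no cells to release anything. The spectrum reflects material already dissolved in the medium. With a matching standard and clean blanks, assign the bands to pyocyanin as usual, and show the sample, standard and blanks together on your slide.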